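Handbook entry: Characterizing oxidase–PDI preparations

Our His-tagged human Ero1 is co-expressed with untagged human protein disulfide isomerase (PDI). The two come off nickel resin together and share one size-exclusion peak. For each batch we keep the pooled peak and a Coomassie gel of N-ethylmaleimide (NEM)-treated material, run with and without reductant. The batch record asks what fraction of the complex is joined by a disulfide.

Enter the wild-type gel value as a lower bound, supported by stoichiometry and a mutant control. One PDI active-site cysteine makes the link. Its neighbor, the resolving cysteine, is apparently hidden from NEM in the folded complex and breaks the link during unfolding. The gel can therefore read severalfold too low.

1. Determine the partners' molar ratio in the peak on a reducing gel, allowing for their masses. This measures association regardless of whether the bond survives in SDS.
2. Incubate with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. At equal loading, calculate apparent linkage as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). Suspect bond loss if this is far below the associated fraction. A plateau with more NEM or time is no reassurance, because a hidden thiol stays hidden.
3. Purify the complex with PDI Cys400 changed to alanine and process it alongside wild type. This is the decisive control, since a large rise implicates the resolving cysteine. If Ero1 folds poorly, co-express another isomerase that does not co-purify.
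4. Test each active site separately and require wild-type migration of the linked band, because mutating the wrong site can trap a non-native species.
5. Mutate Ero1's suspected linking cysteine. If the protein remains stable but loses PDI, association probably depends on the disulfide.
6. Record the ratio, wild-type minimum and mutant value together. The mutant may stabilize a transient bond, so it cannot give exact wild-type occupancy or a general correction factor.

Without mutants, try acid quenching before denaturing alkylation, or immediate heating in SDS buffer containing 50 mM NEM. Neither is established as quantitative here, so a low reading leaves the question open.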